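Dear student,

A clearing spin is meant to rid a worm homogenate of debris before a western blot. In detergent-free buffer it takes membrane-bound protein down too, and the amount can depend on genotype. Repeat blots will then faithfully report a shortage that doesn't exist. What gets thrown out can carry the very difference under study.

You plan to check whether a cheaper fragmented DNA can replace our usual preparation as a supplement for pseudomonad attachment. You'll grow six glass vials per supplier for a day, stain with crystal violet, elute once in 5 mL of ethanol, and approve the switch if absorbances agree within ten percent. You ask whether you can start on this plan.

Your verdict rests on a recovered portion, and such portions are comparable only when the samples release their contents alike. Think of the eluate as the cleared lysate and the drained vial as the pellet. Added DNA can change dye retention. I don't know whether these two products differ in that way, but if the cheaper one increases it, you could pass a supplement that builds a different film.

Please extend the plan first, because tight agreement in ethanol can coexist with unequal bound dye. Keep all twelve vials and soak each for an hour in 5 mL of 10% acetic acid. Read at 570 nm, convert both fractions to mass using solvent-matched standards, and apply your ten percent criterion to the totals.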